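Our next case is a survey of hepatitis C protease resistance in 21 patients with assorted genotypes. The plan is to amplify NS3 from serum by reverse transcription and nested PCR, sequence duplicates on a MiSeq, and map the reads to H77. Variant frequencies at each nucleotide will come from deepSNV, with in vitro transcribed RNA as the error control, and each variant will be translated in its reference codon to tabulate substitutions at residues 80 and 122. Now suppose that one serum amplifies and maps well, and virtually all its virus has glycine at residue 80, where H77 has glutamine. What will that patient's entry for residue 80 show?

Because deepSNV tests each nucleotide position separately, its output does not tell us which changes share a read. We then place each change into an otherwise unaltered H77 codon. That gives the right amino acid when a codon differs at one position, so we need to ask whether glutamine can become glycine in one step.

It cannot. Glutamine is CAA or CAG, and glycine is GGN, so both of the first two bases must change. Taking CAA to GGA, we would call C to G at the first position and A to G at the second, each at nearly 100%. Translated separately, the first gives GAA, glutamate, and the second gives CGA, arginine. A third-position difference would add either a silent change or, if the base is T or C, a spurious histidine.

The patient's entry will therefore show Q80E and Q80R, each at nearly 100%, and no glycine. Since Q80R is associated with reduced simeprevir susceptibility, we would be reporting a resistance substitution that the virus does not have. Duplicates will agree, and the RNA control will not help, because the nucleotide calls are correct. Our clue would be amino acid frequencies summing to about 200% or more.

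We should instead translate whole codons from reads spanning all three bases, at residues 80 and 122, and compare them with genotype-matched references. This entry will then correctly read glycine at nearly 100%.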